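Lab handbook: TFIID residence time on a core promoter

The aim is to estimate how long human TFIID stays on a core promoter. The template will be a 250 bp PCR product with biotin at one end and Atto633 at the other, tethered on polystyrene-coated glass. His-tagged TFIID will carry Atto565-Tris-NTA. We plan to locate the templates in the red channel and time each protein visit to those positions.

Atto633 on DNA appears to attract TFIID labeled this way, so visits to the dye could enter the dwell times as promoter binding. Why would it stick? The labels may attract each other, or TFIID itself may stick to Atto633. You need not decide which, because removing the dye addresses both, whereas relabeling the protein would not help with the second.

1. Put an NdeI site in the Atto633 primer so that cutting releases about ten nucleotides. Confirm that the site is unique, so the promoter stays tethered.
2. Anchor the DNA through the biotin at the opposite end, leaving the dye fragment free to escape.
3. Record the DNA positions now, while they are visible.
4. Digest in the chamber and wash. Expect to remove roughly 95% of the dye, although how far false binding falls is not established. Bleaching would generally leave remnants attached.
5. Only then add TFIID. Background from empty surface cannot correct for a dye located on the DNA.
6. Measure dwell times at the saved positions, and use DNA-free areas to account for surface sticking.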